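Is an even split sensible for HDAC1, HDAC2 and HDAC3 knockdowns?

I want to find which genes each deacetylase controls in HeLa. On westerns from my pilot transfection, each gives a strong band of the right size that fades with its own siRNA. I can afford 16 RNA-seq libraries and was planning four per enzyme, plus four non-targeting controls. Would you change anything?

Best answer: A knockdown profile can reveal an enzyme's targets only if the cells were making that enzyme. Cancer lines sometimes lack even common ones. HepG2 has NSD1 mRNA at about 1% of the modestly expressed gene TBP or less, so despite published phenotypes, that knockdown would probably yield only noise and off-target effects. This is why expression in your own stock should decide who gets libraries. Your westerns already settle it, since all three proteins are there and respond to their siRNAs. Go ahead with four libraries per group.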